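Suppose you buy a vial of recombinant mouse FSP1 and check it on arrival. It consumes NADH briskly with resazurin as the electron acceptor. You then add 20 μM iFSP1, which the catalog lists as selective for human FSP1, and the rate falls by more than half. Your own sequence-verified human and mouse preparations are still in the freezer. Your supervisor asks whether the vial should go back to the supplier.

Purified mouse FSP1 is itself inhibited by iFSP1, even though the compound is human-specific in cells. Approximate IC50s in this reaction are 13 μM for mouse and 0.33 μM for human, so your drop fits genuine mouse enzyme. A dose of 30 μM would suppress both heavily.

Keep the vial for now. Because these figures are not widely replicated, run dose-response curves on your verified preparations in the same assay. Retest at the geometric mean of their IC50s, around 2 μM, and judge the vial against the ranges those preparations give.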